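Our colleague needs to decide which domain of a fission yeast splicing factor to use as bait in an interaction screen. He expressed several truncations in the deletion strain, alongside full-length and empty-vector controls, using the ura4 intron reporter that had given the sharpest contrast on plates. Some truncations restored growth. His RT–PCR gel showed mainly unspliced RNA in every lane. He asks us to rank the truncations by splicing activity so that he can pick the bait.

This gel cannot support a ranking, because even the full-length control gives little spliced product. Growth requires so little that his best plate reporter can leave active and inactive truncations looking alike on gels. He should shorten the branchpoint-to-acceptor distance in stages and test each version with both controls. He should then take an intermediate version with ample product under full rescue and clearly less with empty vector, whether or not both grow. The bait decision should wait until the truncations are compared on that version. His original reporter remains suitable for plates.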